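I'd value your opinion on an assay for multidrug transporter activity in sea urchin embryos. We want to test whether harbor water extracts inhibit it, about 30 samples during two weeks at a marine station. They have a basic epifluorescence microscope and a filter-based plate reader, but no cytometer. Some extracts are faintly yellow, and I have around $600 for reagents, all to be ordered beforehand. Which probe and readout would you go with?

I'd use calcein-AM and image individual embryos. Transporters pump it out before it becomes fluorescent, so inhibited embryos get brighter. Microscopy also lets you exclude damaged embryos and is less troubled by yellow extracts.

Order 1 mg of calcein-AM in small aliquots, anhydrous DMSO, and MK571 and verapamil as positive controls. That should be feasible for $600, but check quotes.

Use batches with over 90% fertilization, starting about an hour after fertilization. Incubate embryos with extract and 250 nM calcein-AM in filtered seawater for 90 minutes, in the dark at their culture temperature. Include three extract dilutions, a blank extraction, matched solvent (0.5% or less), and 5 to 10 µM MK571 or about 20 µM verapamil.

Rinse and promptly photograph 20 embryos per well with the FITC filter, fixing exposure so the positive control doesn't saturate. Report background-subtracted intensity relative to solvent controls. Ten samples daily, with staggered starts, leaves time for a pilot and three females as replicates.

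Check extracts on unstained embryos for autofluorescence, and alongside the inhibitor, where reduced signal suggests quenching or toxicity. Score cleavage too.

If the microscope has no camera, read equal numbers of washed embryos in black plates at about 485/530 nm. Either way, dilute the dye just before use, because it hydrolyzes in seawater.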